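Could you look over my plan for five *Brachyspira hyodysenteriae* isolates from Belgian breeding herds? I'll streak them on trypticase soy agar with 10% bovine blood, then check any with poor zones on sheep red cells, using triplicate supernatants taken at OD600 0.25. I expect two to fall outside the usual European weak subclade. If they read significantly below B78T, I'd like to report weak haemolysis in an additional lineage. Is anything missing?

That report could announce a new weak lineage whose isolates actually match B78T in a denser culture. In this species, a poor zone and a significant deficit at OD600 0.25 can be followed by reference-level lysis at 0.55. Triplicates at the lower density won't expose that.

The essential addition is a harvest at OD600 0.55 ± 0.05, alongside yours at 0.25 ± 0.05. Do it for every isolate with a poor zone, starting with your two outsiders and a subclade member. Bring B78T and a known weak strain to the same densities. Include fresh broth and 2% Triton-X wells, read at 450 nm, and test against B78T one density at a time.

Should an isolate draw even, run twofold dilutions of it and B78T, since a saturated assay can conceal a difference. If they still agree where lysis is incomplete, report it as weak/strong with both results, and treat it as strong in any two-group genome analysis. Base your lineage claim only on isolates that stay lower at 0.55 or lose their match on dilution.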